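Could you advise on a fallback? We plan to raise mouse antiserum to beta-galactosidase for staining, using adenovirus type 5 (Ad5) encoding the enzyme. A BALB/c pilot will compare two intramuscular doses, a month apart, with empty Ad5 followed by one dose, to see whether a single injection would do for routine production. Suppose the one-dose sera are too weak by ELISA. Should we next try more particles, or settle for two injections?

Before trying either, notice that your pilot's one-dose animals have a history that your production animals won't have: they have already encountered the carrier. An immune system trained against a carrier can cut short its next delivery, so a perfectly adequate dose may look feeble.

Here the empty Ad5 supplies that training, and the enzyme-encoding dose bears the cost. Your two-dose mice, meanwhile, get their first antigen with no such obstacle. The comparison is tilted toward two injections, and you could end up spending twice the vector on every batch when one dose in an untouched mouse would have served.

An empty adenovirus injection is an active treatment. In mice it usually reduces, and can abolish, antibody and CD8 responses to an antigen later encoded by the same vector. Findings vary among laboratories, and antibodies sometimes increase, so establish the direction with your own construct.

The thing to try is buffer followed by your present dose, ideally within the first pilot. Run it beside the two planned groups on the same days and by the same route, with a buffer-only group for ELISA background. On mean log titers, two-dose minus buffer-first tells you what the extra injection buys. Empty-first minus buffer-first, with a two-sided confidence interval, tells you what vector exposure did to the antibody response. If the buffer-first sera are strong enough for staining, use one injection for production.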